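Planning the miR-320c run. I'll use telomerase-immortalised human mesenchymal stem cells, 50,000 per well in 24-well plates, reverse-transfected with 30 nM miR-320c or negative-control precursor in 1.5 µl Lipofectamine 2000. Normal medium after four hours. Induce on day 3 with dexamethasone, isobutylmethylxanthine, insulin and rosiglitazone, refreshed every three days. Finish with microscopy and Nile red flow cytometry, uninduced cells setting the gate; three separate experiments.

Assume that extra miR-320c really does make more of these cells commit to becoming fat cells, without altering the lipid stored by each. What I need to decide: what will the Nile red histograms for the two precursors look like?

I'm picturing each induced well as a mixture of lipid-poor cells and cells that have accumulated droplets. Nile red flow cytometry measures them individually, so extra commitment with unchanged storage should move cells from one population to the other without making the fat cells brighter. Both arms receive the same lipid reagent, RNA dose and induction cocktail, so those effects should largely be shared.

My first concern is the gate, because uninduced cells differ from induced ones in more than commitment. The cocktail can change cell size and produce a few droplets in otherwise undifferentiated cells, and Nile red also stains membranes. The dim population could therefore creep over the gate. It would have to shift almost into the adipocyte range to hide the effect, which is unlikely if I read yellow-gold emission, roughly 560–590 nm, where neutral lipid stands out. A modest shift would inflate both percentages without reversing them.

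I also wonder whether losses during harvesting really cancel, since fat cells can float or rupture. With equal lipid per fat cell, each should have about the same chance of being lost in either arm. That lowers both measured percentages and can change their gap, but preserves their order. Erasing the difference would take nearly complete loss or much worse recovery in the miR-320c arm. Neither seems likely with young, multilocular adipocytes, and the microscopy would reveal a large discrepancy.

I expect both histograms, normalized to event count, to show a dim population and a broad bright peak or shoulder. With miR-320c, the bright portion will contain more of the cells and the dim portion fewer, while the bright population stays at about the same fluorescence. Percent positive and whole-sample mean will rise, but the median among clearly positive cells should barely change. Uninduced cells should show essentially only the dim peak.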